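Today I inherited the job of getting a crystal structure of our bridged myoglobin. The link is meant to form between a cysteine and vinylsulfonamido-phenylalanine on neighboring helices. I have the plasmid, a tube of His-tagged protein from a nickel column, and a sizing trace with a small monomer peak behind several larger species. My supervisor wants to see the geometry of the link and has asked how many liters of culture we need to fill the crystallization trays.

Scaling up from that little peak would be premature. The larger species may come from the His tag and nickel route, which can give oligomers with this residue even when the geometry is fine. I should fix the construct first, by placing TAA before the tag. Protease removal would leave any existing links between chains intact.

I'll lyse a pilot culture in 20 mM potassium phosphate with 10 mM NaCl at pH 6.0, bind it to SP Sepharose, and elute with a gradient to 500 mM NaCl, avoiding truncated material. After concentration, it gets a night near pH 8.5, followed by Superdex 75 in 50 mM potassium phosphate, pH 7.0.

Monomer alone won't prove closure, and this addition changes no mass. I'll use iodoacetamide and look for the 57 Da gain that marks free cysteine. Vinylsulfonamide may leave about half the chains open, in which case I'll propose chloroacetamide at the same position.

The tag explanation rests on little evidence, so I'll compare the old and new traces. The culture volume can then follow from my yield of closed monomer.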